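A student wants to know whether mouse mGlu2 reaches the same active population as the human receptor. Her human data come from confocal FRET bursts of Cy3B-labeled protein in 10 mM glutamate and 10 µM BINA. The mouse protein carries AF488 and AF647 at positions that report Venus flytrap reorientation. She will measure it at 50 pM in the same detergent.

Question 1. Which ligand concentrations should she start with, and why?

She should use 10 mM glutamate and 1 µM BINA, added from a tenfold weaker stock. Copying the 10 µM dose risks hiding bursts, because BINA contributes fluorescent background under 488 nm light. With saturating glutamate, the lower dose reportedly keeps bursts distinct and still reorients mGlu2 fully.

Question 2. Could she keep 10 µM and correct the data afterward?

That would be unreliable. Subtracting background rate × burst duration, for each channel and condition, corrects only the bursts she finds. She should reduce the dose first and then subtract.

Question 3. What must she check before claiming a species difference?

The background has been described only qualitatively, on one instrument, so she needs protein-free blanks with and without BINA. Both should fall well below her burst threshold. Because the receptor has changed, she should also confirm equal active fractions at both doses on a green-excited mouse reorientation sensor. She can then compare species by state populations, stating each dose.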